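An interferon assay is meant to tell you whether a compound switches on a cell's antiviral signalling. Grow glioblastoma cells with human platelet lysate, though, and some unknown ingredient can switch it on first, probably shrinking the compound's apparent effect. Generally, an input looks weak when the control is already receiving it.

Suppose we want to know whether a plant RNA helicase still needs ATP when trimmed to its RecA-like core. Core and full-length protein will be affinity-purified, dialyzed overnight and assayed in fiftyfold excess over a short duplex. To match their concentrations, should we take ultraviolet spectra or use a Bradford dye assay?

Our tube without ATP corresponds to the untreated cells, and the protein stock to the lysate. If it brings nucleotide along, we could wrongly declare the core ATP-independent. We can't swap out the enzyme as we would a medium, so we must inspect it.

Take the spectra, because the dye won't reveal nucleotide. A DNA helicase core can apparently retain enough through this kind of purification to unwind unaided, even when its full-length parent doesn't. For our RNA helicase that is only a suspicion. Compare A260/A280 between constructs, expecting about 0.6 for clean protein. If the core is nearer 1, dialyze until the ratio settles, remeasure its concentration, and retest with and without ATP before invoking a nuclease or passive melting.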